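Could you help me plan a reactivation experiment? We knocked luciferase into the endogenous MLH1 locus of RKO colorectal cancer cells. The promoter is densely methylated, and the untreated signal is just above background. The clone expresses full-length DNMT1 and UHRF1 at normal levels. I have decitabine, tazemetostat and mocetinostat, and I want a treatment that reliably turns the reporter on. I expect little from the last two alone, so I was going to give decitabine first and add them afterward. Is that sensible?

Yes, go ahead with decitabine first. Your expectation would be unsafe in cells with scarce, truncated DNMT1. There, EZH2, EED or class I HDAC inhibitors alone can raise a reporter roughly tenfold or more while its promoter stays methylated, probably because the damaged protein recruits histone-modifying repressors poorly. Your clone has normal amounts of full-length DNMT1, so that concern does not apply. In such cells, demethylation generally has to come before strong expression of a densely methylated gene.

1. Seed the cells sparsely enough that they keep dividing throughout treatment, because decitabine must be incorporated during DNA replication. Include replicate wells, matched vehicle controls and cell-free blanks.
2. Run a decitabine dose series for 72 hours, replacing the drug daily. Measure luminescence and viable cell number, and choose a dose that induces the reporter while leaving the culture healthy. This choice matters most, since the later treatments depend on it.
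3. Pretreat fresh cultures with that dose or vehicle for 72 hours, then replate them at equal density.
4. Give each group vehicle, 1 µM tazemetostat or 300 nM mocetinostat for another 72 hours. These are starting doses, so lower them if they prove toxic.
5. Subtract the blanks, normalize to viable cell number, and divide each treated signal by the signal from cells given only vehicle. Also divide each combination by decitabine alone to see what the second drug adds.
6. Bisulfite-sequence the promoter in vehicle and decitabine samples to confirm methylation loss, and confirm transcription from the locus by qPCR.
7. Repeat the best schedule on separate days before adopting it.

Expect little from either histone-directed inhibitor alone and clear induction after decitabine, possibly with a further gain from the second drug. The size of the response depends on the locus and reporter background, so choose the schedule from your own measurements.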